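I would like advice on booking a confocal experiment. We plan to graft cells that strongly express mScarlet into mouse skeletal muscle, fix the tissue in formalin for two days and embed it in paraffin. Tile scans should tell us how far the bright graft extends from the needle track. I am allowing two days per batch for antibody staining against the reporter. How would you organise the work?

Look at an unstained section before committing to all those incubations. In mouse lung, strongly expressed mScarlet can still fluoresce after two days in formalin and paraffin embedding, so the antibody may be unnecessary. Muscle is a different tissue, and results vary between labs, with some losing nearly all signal. Use your first block to check.

Cut two adjacent 5 μm sections through a known graft, plus one from reporter-negative muscle with a similar needle injury. Immunostain one graft section. Dewax the other two slides, rehydrate through 95% ethanol, 75% ethanol and water for about 3 minutes each, and mount in aqueous antifade with DAPI. Leave out heat retrieval on these, as it may quench the reporter.

Set the confocal so that the brightest graft cells fall just below saturation, and keep the same laser power and gain for the control, since injured tissue can glow by itself.

If the native signal clearly exceeds the control and matches the stained outline, scan the series directly, saving neighbouring sections for doubtful margins. Otherwise, keep your antibody schedule.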